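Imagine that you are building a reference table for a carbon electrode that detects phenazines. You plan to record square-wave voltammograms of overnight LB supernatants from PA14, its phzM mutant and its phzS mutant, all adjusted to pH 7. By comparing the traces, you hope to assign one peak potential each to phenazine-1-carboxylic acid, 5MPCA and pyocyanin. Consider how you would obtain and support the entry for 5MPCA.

Take the 5MPCA reference from an engineered E. coli producer by default, and verify it by LC-MS before assigning a peak.

**1. Why is the phzS trace insufficient by itself?**

PhzS turns 5MPCA into pyocyanin, so its loss would seem to guarantee a pool of precursor. However, phzS mutants fail to accumulate substantial 5MPCA in overnight LB supernatant in at least one strain of P. aeruginosa, as does their parent. If your cultures do likewise, you might give another compound's peak the wrong name, or conclude that the electrode cannot detect 5MPCA. The result is not uniform across labs, so your own cultures need testing.

**2. How do you prepare and check the samples?**

Use E. coli constitutively expressing phzA-G, phzM and phzS frameshifted at nucleotide T998. Start with that allele, since leaving phzS out has not been shown to work equally well. Grow the producer overnight in LB at 30 °C with plasmid selection, then filter it. Treat an empty-vector culture identically, so that both filtrates carry the same medium and antibiotic.

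Alongside these, grow the phzS mutant and its parent in the medium used for voltammetry. Filter an early sample and an overnight sample from each. Look for 5MPCA in all the filtrates by LC-MS at m/z 239.0815. A red tint is useful only as a first screen.

**3. Which comparison supports the table entry?**

Scan verified filtrate and its control at the same pH. If the mutant contains substantial 5MPCA, compare it with the phzM mutant. Otherwise, compare the confirmed producer with the empty vector. The producer filtrate is a mixture of unknown 5MPCA concentration, so exclude peaks matching pure phenazine-1-carboxylic acid or pyocyanin, and do not calibrate concentration from it. Enter a remaining peak as 5MPCA only if it is absent from the control and follows the LC-MS signal across samples.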